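Controls with activity of their own can conceal the same activity in a test sample.

In RNA splicing assays, a sequence adopted as neutral may carry an unnoticed motif that suppresses a splice site. Candidates that really suppress the site then look no different from it.

In gene-silencing screens, a non-targeting RNA may dim the reporter, possibly through an accidental match to a host gene. Hits that dim it equally seem harmless. Both baselines have moved towards the result being sought.

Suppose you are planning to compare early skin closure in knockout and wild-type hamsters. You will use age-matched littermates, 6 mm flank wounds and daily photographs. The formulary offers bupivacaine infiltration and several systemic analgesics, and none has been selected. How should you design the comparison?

Your reference animals will be medicated, so their baseline may move too. Like those control sequences, slowed wild types would make a real defect look like nothing.

In mice, wound-site bupivacaine can slow closure for days and erase a genotype difference, even when given to both groups and without altering closure day. Reports conflict, and hamsters need their own check.

1. Agree on alternative pain relief for all animals with veterinary staff.
2. Randomise both genotypes concurrently to bupivacaine or saline.
3. Normalise areas to day 0 and analyse days 0–5 separately.
4. Look for slower wild types and a diminished genotype gap with the drug.
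5. Treat overlapping bupivacaine curves as inconclusive until you have the comparison without it.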